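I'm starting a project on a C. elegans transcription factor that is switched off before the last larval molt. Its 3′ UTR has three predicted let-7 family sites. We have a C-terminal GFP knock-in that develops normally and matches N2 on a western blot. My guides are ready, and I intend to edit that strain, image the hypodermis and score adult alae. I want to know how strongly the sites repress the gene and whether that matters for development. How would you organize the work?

Inject N2 as well as the GFP strain, and make identical edits in each. Your checks show that the fusion is normally abundant and active enough for ordinary development. It could still be weak enough that overexpressing it leaves the alae intact when excess native protein would disrupt them.

First, build both series together, because you will not be able to cross GFP away from an adjacent UTR edit. Remove the sites precisely, individually and in combination, to allow for redundancy. Avoid deleting the whole UTR, since losing positive elements can lower expression. Carry both parents through every assay.

Second, try 15°C, 20°C and 25°C before settling on scoring conditions, as the defects may depend on temperature.

Third, image the GFP lines at a matched stage in the same hypodermal cell type. Subtract background from each reading, then divide mutant by parent to get fold derepression. Use RT-qPCR to check that each edit shifts mRNA comparably in the two series.

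Fourth, draw your developmental conclusions from the N2 series. Grade alae as complete, gapped or absent, and grade the GFP series in the same sessions. If derepression is similar but GFP animals are less affected, suspect the tag.

Fifth, assay a direct transcriptional target in N2 and the unedited knock-in. Weaker regulation in the knock-in would indicate reduced activity.

Finally, test apparently harmless deletions in a mutant lacking a parallel repressor, with that mutant alone as the comparison. These animals may die, so keep them with a rescuing array and examine progeny that have lost it.

Your tag may prove fine. There is too little evidence to say how frequent this problem is or whether smaller tags avoid it. You can phenotype in the GFP background once a moderate allele gives matching defects in both. An extreme genotype cannot establish that, since it may overwhelm the difference.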